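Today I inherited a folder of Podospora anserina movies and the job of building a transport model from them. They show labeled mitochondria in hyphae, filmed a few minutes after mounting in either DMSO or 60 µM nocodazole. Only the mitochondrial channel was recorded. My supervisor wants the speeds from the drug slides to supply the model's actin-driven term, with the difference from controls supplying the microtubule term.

That subtraction assumes the microtubules were gone, which I doubt. In this fungus, bundles can outlast 175 µM, and prompt removal needs around 350 µM. My supposed actin term could therefore include microtubule transport. Before fitting anything, I will dissolve nocodazole at 33 mM in DMSO and try approximate doublings from 30 to 350 µM on tubulin-GFP hyphae, keeping the original imaging delay. Then I will refilm at the lowest concentration that leaves no bundles, with matched solvent controls. Support for these figures is slim and other labs' findings vary, so I need that check.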